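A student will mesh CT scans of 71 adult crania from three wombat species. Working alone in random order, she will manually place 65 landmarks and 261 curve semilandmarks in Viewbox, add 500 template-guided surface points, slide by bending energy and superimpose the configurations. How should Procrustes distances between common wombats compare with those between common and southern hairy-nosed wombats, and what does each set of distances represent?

I start with what separates any two crania after superimposition. Position, orientation and scale are gone, leaving real shape differences plus whatever meshing and digitising added. Both sets of distances share one operator, one template and one procedure, and random order prevents drift in her technique from lining up with species.

Would her placement error cancel, though? A consistent offset largely would, but random error adds to squared distances in both sets. A misplaced landmark also pulls nearby template points with it, so those 500 points do not average it away independently. To rival individual variation, however, her errors would have to be as large as the anatomical differences between animals. On crania roughly 17 to 20 cm long, I would expect placement errors of a millimetre or less, against real differences of several millimetres. Projection onto the actual bone and sliding further reduce the effect of inconsistent placement along curves and surfaces. Error should therefore inflate the within-species distances slightly, and the between-species distances proportionally less.

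I also wonder whether the template could fit one species better and manufacture a difference. That would require points to land on the wrong structures repeatedly. With 326 manual points guiding the fit across recognisably similar skulls, this seems unlikely to approach the real contrast between Vombatus and Lasiorhinus, which differ visibly in the nasal and frontal regions.

I therefore expect distances between common wombats to be clearly above zero but smaller on average than distances between common and southern hairy-nosed wombats, although the extremes may overlap. The first set represents mainly real individual variation, including any effects of size, sex, age and locality, with a small measurement component. The second represents the difference between species mean shapes together with individual variation in both species and similar measurement error, so it will typically exceed the distance between the two means.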